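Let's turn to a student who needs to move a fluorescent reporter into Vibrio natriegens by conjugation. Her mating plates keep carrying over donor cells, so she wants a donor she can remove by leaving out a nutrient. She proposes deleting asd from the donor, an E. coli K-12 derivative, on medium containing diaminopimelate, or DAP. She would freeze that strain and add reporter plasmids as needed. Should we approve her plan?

Whenever you cut off a cell wall precursor, ask whether that cell can get it from the medium. If she were abolishing DAP synthesis in V. natriegens, I would stop her. Feeding DAP appears not to save that species, perhaps because it takes up too little, and she would need a complementing gene in place before removing the final chromosomal copy.

But look at whose chromosome she is editing. It belongs to E. coli, where DAP rescue is well established and DAP-dependent donors are everyday tools. The Vibrio recipient keeps both of its asd genes.

So yes, she should go ahead as proposed. She makes the deletion, recovers the cells in LB with DAP, and confirms the locus by PCR and sequencing. She checks that the mutant grows with DAP and fails without it, and then she freezes it. No complementing plasmid is needed. She keeps DAP present while growing the donor and during mating, then washes the cells and selects for the reporter on plates without DAP. The donor dies, and her transconjugants grow.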